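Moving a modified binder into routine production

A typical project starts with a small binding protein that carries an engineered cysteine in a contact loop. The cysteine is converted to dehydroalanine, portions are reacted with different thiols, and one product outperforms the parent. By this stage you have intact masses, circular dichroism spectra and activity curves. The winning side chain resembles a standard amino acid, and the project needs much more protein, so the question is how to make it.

1. Budget for expressing the cysteine precursor and modifying it. Simply encoding the similar amino acid may lose the whole improvement, and even parental activity is not guaranteed. Thiol addition to dehydroalanine gives both D and L residues, while ribosomes supply only L. The reactions might also rearrange the loop. Your masses and spectra exclude neither explanation for the gain.
2. Express a little of the encoded variant and put half through the complete chemistry, because this reveals whether treatment alone helps.
3. Assay both halves beside the parent and the adduct in one dilution series. Change production routes only if the untreated variant matches the adduct in dose response and mechanism, since similar charge and size cannot establish equivalence.
4. Install the adduct at adjacent positions to detect a general charge effect, and confirm that treated parent keeps its mass to exclude side reactions.
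5. Reassay each larger batch, because mass does not report the D/L ratio.

Evidence for failed transfer is narrow and its cause is unproven, so let step 3 decide for your protein.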